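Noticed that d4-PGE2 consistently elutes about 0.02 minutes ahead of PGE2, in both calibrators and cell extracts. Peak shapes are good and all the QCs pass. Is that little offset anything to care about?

No, that offset is normal. Deuterated standards often elute slightly ahead of their unlabeled counterparts in reversed-phase LC because deuterium makes them interact a little less strongly with the stationary phase. A lead of 0.02 minutes, or 1.2 seconds, is typical for d4-PGE2.

It would only matter if the two peaks separated enough to experience different ion suppression. With peaks several seconds wide they still largely overlap, and your consistent offset and passing QCs give no reason to change the method.

For routine processing, I would do three things:

1. Give PGE2 and d4-PGE2 their own expected retention times, taken from the calibrators, and make sure the acquisition and integration windows cover both peaks fully.

2. Use the offset as an identity check. Real PGE2 should follow the internal standard by the same interval even when both drift, which helps stop the software from picking nearby PGD2 or 8-iso-PGE2, as they share its main transitions.

3. Note the usual offset or relative retention time in the method, so that whoever reviews the data knows to expect it.

If the gap ever changes in one sample while the calibrators stay put, check the peak assignment and look for a shoulder or altered qualifier ratio. Otherwise, carry on quantifying from the area ratios as you are.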